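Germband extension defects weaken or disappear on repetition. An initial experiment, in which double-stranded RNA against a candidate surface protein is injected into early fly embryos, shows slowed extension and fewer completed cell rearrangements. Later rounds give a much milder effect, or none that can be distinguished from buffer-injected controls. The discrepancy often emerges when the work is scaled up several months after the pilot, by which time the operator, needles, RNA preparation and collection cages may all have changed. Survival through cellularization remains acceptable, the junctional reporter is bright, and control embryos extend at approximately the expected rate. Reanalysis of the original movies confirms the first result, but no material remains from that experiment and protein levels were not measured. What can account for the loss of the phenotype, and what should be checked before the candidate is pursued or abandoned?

The likeliest cause is weaker or later knockdown. A poorer RNA preparation, smaller injected volume or older embryos from the new cages could each leave enough protein for normal extension. Good survival, a bright reporter and normal controls say nothing about silencing.

A second possibility is that knockdown has become more uniform. Pilot injections may have depleted only part of the tissue, and some surface proteins affect rearrangement through differences between neighboring cells, so better delivery can weaken the phenotype. Alternatively, the original defect was real but nonspecific, caused by off-target silencing, a contaminant, excess desiccation or injection damage. Buffer controls do not cover the first two.

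Start with the original movies. Defects concentrated in patches or at a consistent distance from the injection site suggest uneven depletion, whereas leakage or faulty cellularization suggests damage. Confirm that the template sequence, fly stock and temperature match the pilot.

Then make fresh RNA against the original region and a nonoverlapping one, checking integrity on a gel. Discard the first collection to clear retained eggs, collect for 30 minutes and inject within an hour of laying, calibrating drop size in oil. Compare roughly 0.5, 1.5 and 5 µg/µl delivered centrally, plus a small injection near one pole. Include an unrelated dsRNA that does not target the reporter and a positive control such as even-skipped. Score blind, and measure depletion in individual embryos by antibody staining or in situ hybridization, since pooled qPCR hides patchiness.

A failed positive control points to delivery. A defect that grows with depletion using both RNAs supports the candidate, while one confined to depletion boundaries calls for mosaic or localized misexpression experiments. If transcript falls but protein persists, suspect maternal supply and use maternal Gal4-driven shRNA or germline clones.

In patchy embryos, score exchanges by whether the depleted cells are losing contact, gaining contact or surrounding the group, since pooling can hide a defect. Abandon the candidate if verified uniform and patchy protein loss both leave rearrangement normal, unless an obvious paralog justifies a double knockdown first. This time, freeze RNA aliquots and keep fixed embryos from every round.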